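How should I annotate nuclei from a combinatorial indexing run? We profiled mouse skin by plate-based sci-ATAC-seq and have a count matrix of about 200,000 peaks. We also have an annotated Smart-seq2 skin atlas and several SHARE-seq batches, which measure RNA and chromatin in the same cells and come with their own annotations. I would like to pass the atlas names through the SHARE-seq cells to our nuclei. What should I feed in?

Best answer: Feed in gene activity scores. For both SHARE-seq and sci-ATAC-seq, count fragments across each gene body plus 2 kb upstream, and normalize the two matrices identically.

Your paired cells would let you use peaks directly, enhancers included. But indexed nuclei, like those in droplets, yield no reads at most peaks. Summing by gene appears to remove more noise than information, so it can give fewer wrong labels.

SHARE-seq remains your bridge. In Seurat bridge integration, compute its ATAC reduction from the gene activity matrix, project your nuclei into that reduction, and transfer the atlas labels through the bridge's RNA.

Support for this choice is narrow, and sparsity is only the likely explanation, so check it on your platform. Match the two annotation schemes, let each SHARE-seq batch serve as the bridge, and label the others from chromatin alone. Compare genes with peaks by averaging the misclassification rates of the cell types. Peaks could still come out ahead with deep libraries or for states that differ chiefly at enhancers.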